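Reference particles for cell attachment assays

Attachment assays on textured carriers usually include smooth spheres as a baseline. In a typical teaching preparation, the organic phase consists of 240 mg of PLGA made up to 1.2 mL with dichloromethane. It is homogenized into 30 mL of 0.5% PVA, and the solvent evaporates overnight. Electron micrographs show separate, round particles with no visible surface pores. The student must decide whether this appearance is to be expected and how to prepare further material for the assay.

Smooth surfaces are the expected result, and the preparation can be repeated as it stands.

A lack of pores needs a closer look when PVP has been dissolved with the PLGA as a leachable porogen. In such single emulsions, pore size peaks at an oil-to-water ratio of about 2–2.5% v/v, somewhat above the bath's dichloromethane saturation, although the evidence for those exact bounds is limited. At the 4% used here, an 80/20 blend could look smooth simply because too much oil had been added.

This organic phase, however, contains only PLGA and solvent. There are no PVP domains to grow or escape, and an ordinary single emulsion of PLGA normally gives smooth spheres. There is no reason to adjust the ratio in search of a pore maximum. Proceed in the usual way.

1. Dissolve the PLGA completely at 200 g/L, working in a fume hood and keeping the vial capped so that the concentration does not drift.
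2. Inject 1.2 mL into 30 mL of 0.5% w/v PVA. Homogenize at the same speed and for the same time as before, since mixing strongly affects particle size.
3. Stir overnight at room temperature to remove the solvent and harden the droplets.
4. Collect the particles, rinse them with water to remove excess PVA, and freeze-dry them.
5. Sieve to the same size range as the textured carriers, for example between 40 and 100 µm. Check the actual diameters, because a larger sphere offers more room for cells regardless of texture.
6. Examine several particles from each batch by SEM to confirm that they are intact, separate and smooth.
7. Seed reference and textured particles under identical conditions, and count the cells per particle.

The counts on the smooth spheres then provide the baseline against which the textured carriers are judged.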